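When does a changing optical signal mean that the target has changed? Bacteria in wood hydrolysate can multiply while optical density stays flat. They lighten the dark medium, probably by degrading some of its constituents, and the fading offsets the cloudiness of the new cells.

Fluorescence can mislead in the same way. Crosslinks forming in gels of silk and tissue matrix emit light, but the matrix's native emission falls when the crosslinking reagents are added, possibly from oxidation. In both systems, a trend in the background is confused with a trend in the target.

**Worked case.**

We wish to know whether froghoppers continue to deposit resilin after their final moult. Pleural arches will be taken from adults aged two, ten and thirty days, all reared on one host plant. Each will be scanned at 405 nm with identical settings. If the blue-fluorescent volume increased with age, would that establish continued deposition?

The arch's chitinous cuticle is the counterpart of the dark medium and the matrix, because it fluoresces in the same blue channel as resilin. Its contribution need not fade, however. If cuticle thickens or brightens with age, more voxels will be counted, and deposition could be inferred where none occurred. Subtracting the youngest group would leave that change in the result.

These materials cannot be adequately resolved by confocal autofluorescence, so measure them separately at every age. Photograph each arch under wide-field ultraviolet, then stain overnight in 0.01 mg/ml Acridine Orange with 1% Triton X-100 in PBS. Acquire resilin with 488 nm excitation and 520–580 nm emission, and cuticle with 405 nm excitation and 410–465 nm emission. Confirm that stain and photographs agree in each age group, and judge deposition from the stained volume alone.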